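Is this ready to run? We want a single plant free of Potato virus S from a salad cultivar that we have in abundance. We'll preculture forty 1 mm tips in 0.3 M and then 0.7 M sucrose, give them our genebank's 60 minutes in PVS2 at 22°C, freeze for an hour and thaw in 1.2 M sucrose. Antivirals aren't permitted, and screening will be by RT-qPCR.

One of your settings comes from preservation, where every surviving cell is welcome, whereas your aim is elimination. A procedure built to minimize damage has no reason to discriminate against unwanted cells lying right next to the essential ones. Sixty minutes of PVS2 probably brings infected cells through along with the meristem. Expect about half your tips to regrow and the virus to remain, which you wouldn't discover for months.

So change the exposure and the batch size before starting. Oddly, the useful direction is much longer, until only about 3–5% of frozen tips regrow. A very brief exposure also depresses regrowth but leaves the virus, so heavy losses alone are no sign of success. Stretching to 90 minutes or so is not enough, and even 135 minutes leaves the virus unless you also freeze.

Treat 135 minutes as a starting point, because it rests on very few clean plants. Pilot it with 120 and 150, and count only organized shoots, as many tips stay alive without ever making one. At the time leaving a few percent, allow about one clean plant per 60 tips. Roughly 180 tips then gives a 95% chance of at least one, so replace your forty with 250 or more. Test at three months, and confirm negatives after another three in the greenhouse.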